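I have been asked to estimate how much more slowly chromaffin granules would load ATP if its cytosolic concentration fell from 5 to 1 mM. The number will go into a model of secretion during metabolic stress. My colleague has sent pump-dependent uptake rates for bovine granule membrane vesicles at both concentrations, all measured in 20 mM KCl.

I could simply divide the rates, but that would mix substrate shortage with chloride inhibition. The best chloride concentration drops as ATP drops, so 20 mM roughly suits the higher ATP level and overshoots the lower. A healthy membrane potential would not reassure me, since this inhibition occurs with the potential largely intact. I will request chloride titrations at both levels, with concanamycin blanks and without inhibitory sulfate, phosphate or phosphoenolpyruvate. Then I will give the modelers both the ratio of peak rates and the ratio at their assumed cytosolic chloride.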